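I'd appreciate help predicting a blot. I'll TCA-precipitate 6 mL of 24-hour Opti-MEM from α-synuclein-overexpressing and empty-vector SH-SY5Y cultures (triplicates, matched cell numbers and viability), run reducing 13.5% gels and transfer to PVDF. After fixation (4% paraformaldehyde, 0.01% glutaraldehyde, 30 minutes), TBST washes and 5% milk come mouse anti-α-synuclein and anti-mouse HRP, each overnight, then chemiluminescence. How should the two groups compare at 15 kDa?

SH-SY5Y cells release a small fraction of their α-synuclein into the medium, and the amount rises with expression. TCA precipitation concentrates that dilute protein enough to blot, and on a reducing gel the 14.5 kDa monomer runs at about 15 kDa. The monomer washes off membranes easily, so your mild aldehyde fixation helps retain it through two overnight incubations.

With a concentrated sample on a fixed membrane, could the secondary bind directly and imitate that band? It would need either reactive aldehydes left on the membrane or a 15 kDa protein that it recognizes. The Tris washes and milk remove or quench residual aldehyde before any antibody arrives. Opti-MEM contains no immunoglobulin, and light chains from any leftover serum would run near 25 kDa. The medium's own proteins also run elsewhere, with transferrin near 80 kDa and reduced insulin at the dye front. Both groups share the medium and processing, too, so any such background would be similar across lanes and would not create a difference that follows overexpression.

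You should therefore see a clear band at about 15 kDa in all three overexpressing samples, and a much fainter or undetectable band in the empty-vector samples. SH-SY5Y cells make a little endogenous α-synuclein, so a weak control band on longer exposures is normal. The fold difference will depend on your expression level, and pellet recovery will add some scatter among replicates. With cell numbers and viability matched, the stronger band means that the overexpressing cultures released more α-synuclein into the medium over those 24 hours.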